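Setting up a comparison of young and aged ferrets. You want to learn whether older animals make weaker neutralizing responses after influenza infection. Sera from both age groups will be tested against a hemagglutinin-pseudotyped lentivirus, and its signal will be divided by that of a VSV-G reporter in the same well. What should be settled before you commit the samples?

Possible trouble: The reference may itself respond to serum. Post-infection ferret sera have been reported to suppress VSV-G lentivirus, but not lentivirus carrying the RdPro envelope. If serum halves the reference signal, apparent test-virus infectivity doubles. Should suppression differ between your groups, it could create or conceal an age effect.

Test: Choose two or three sera covering both ages, and process them exactly as you will the rest. Titrate them against the reference alone in duplicate on a single plate. Begin at the least dilute condition you plan to use, and include wells without serum. RdPro is the first one to try for ferrets, though it is not guaranteed to do better. If VSV-G is all you have, test it before making anything new.

Action: When infectivity falls with increasing serum, repeat the plate with the other envelope. When both fall, assess cell viability and reject both as denominators. Run the age comparison with a reference that holds near its no-serum level across the whole range in both young and aged sera.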